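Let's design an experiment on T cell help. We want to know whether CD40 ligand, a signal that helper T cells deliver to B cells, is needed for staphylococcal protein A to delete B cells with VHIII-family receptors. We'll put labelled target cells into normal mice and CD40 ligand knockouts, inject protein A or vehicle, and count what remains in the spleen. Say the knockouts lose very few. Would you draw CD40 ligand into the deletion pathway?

I would ask for serum first. Protein A needs circulating IgG to do this job, and CD40 ligand helps mice make IgG.

Remember what happens in mice without complement C1q. Their depletion is about half of normal, and human polyclonal IgG brings it all the way back. We can't assume that rescue carries over to our knockout, but if it does, your diagram would show an essential step that the animal can do without.

So measure total IgG, protein A-binding IgG and the subclasses in both genotypes. Why subclasses? Because, dose for dose, some mouse subclasses support full depletion and others support none that you can detect.

If the sera agree, block CD40 ligand acutely in normal mice. If they disagree, first try giving both genotypes 1 mg of human polyclonal IgG intraperitoneally, 24 hours before the cells. Never swap in monoclonal VHIII-family IgG2a, which can turn the challenge rapidly fatal. Keep unsupplemented groups, and give every condition its own vehicle controls.

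If the gap stays, go to blockade. If it disappears, resist writing "no role", and write "not required when this IgG is provided".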